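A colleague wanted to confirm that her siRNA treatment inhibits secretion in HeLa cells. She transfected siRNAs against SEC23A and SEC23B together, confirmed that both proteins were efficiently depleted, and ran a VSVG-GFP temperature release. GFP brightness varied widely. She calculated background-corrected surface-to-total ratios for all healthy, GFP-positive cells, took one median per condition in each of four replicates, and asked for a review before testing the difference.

Go ahead with the pooled medians: divide knockdown by control within each replicate and test the log ratios against zero. Pooling misleads when export capacity is only partly reduced, as with SEC23A depletion alone, where SEC23B probably handles modest loads and the defect appears mainly in bright cells. Here both paralogs were depleted, which inhibits transport at ordinary loads too. The typical cell will therefore show the effect, and splitting cells by expression is unnecessary for this question. The analysis is sound as it stands.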